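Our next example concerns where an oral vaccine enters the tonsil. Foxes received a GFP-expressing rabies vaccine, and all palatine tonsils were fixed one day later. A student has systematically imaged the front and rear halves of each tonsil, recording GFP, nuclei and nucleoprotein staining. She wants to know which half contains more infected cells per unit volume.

Most of you would begin by counting green cells, and here you would be right. That count becomes misleading from day 2, when nucleoprotein accumulates and some strongly stained cells show no GFP. A series extending that far needs infection defined by nucleoprotein. But her tonsils were all fixed on day 1, when both markers identify the same cells. So she should count nucleated cells with GFP above unvaccinated background, divide by the volume surveyed in each half, including areas without foci, and compare the halves within each fox.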